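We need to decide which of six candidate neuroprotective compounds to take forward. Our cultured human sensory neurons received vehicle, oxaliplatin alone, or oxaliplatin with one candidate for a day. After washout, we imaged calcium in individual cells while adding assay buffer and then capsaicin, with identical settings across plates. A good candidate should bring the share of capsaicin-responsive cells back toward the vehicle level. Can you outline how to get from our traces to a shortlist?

Your shortlist depends most on how you call responders. After oxaliplatin, the addition of buffer can itself activate neurons. A threshold built from those signals climbs into the range of capsaicin responses, so a compound that worsens mechanical sensitivity could look protective.

Start by expressing each response as its smoothed peak minus the baseline just beforehand. With candidate identities hidden, pool vehicle buffer responses across plates and lock a value C between their noise and convincing capsaicin peaks. If the two overlap badly, this scoring is unsuitable.

Next, score capsaicin in each well against the smaller of C and that well's buffer mean + 3 SD, calculated from all its cells. Give every compound a second score, the percentage of cells exceeding C after buffer. Favor candidates that move both scores toward vehicle.

Before committing, rerank with slightly higher and lower C, since this approach has been examined in just one culture system. Review capped wells for technical noise that could be counted as responses. Capsaicin delivery is also mechanical, so check finalists within the selected subset of buffer-negative cells and verify specificity with a TRPV1 blocker.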